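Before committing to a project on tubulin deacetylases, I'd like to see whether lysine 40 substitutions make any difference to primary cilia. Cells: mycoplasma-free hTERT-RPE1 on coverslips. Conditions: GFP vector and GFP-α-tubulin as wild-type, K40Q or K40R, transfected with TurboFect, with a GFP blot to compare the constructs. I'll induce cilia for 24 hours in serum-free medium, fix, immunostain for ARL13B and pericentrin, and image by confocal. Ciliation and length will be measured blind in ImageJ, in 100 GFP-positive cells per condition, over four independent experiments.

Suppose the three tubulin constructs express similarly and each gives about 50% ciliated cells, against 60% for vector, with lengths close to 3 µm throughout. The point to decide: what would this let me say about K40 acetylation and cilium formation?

All three tubulin constructs sit about ten percentage points below vector, including wild-type. Could supplying α-tubulin without extra β-tubulin be hindering ciliation? It might contribute to that small drop, as might the GFP tag on tubulin. But the constructs express similarly, so they share that burden, and the comparison that tests K40 is each mutant against wild-type. To hide a substantial difference, overexpression would have to suppress ciliation enough to leave little room for change. With half the cells ciliated and lengths matching vector, there is ample room in either direction, so subunit imbalance does not alter my reading.

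Neither the acetylation mimic K40Q nor the non-acetylatable K40R changes cilium frequency or length detectably relative to wild-type. The fall from 60% to 50%, if consistent between experiments, is an effect of expressing GFP-α-tubulin and cannot be assigned to acetylation state. With 400 cells per condition, counting error alone gives a 95% margin of roughly seven percentage points on a difference, so small effects remain possible.

I could therefore say that expressing K40 substitutions has no detectable effect on ciliation or cilium length in RPE1 cells after 24 hours without serum. That statement applies to mimics expressed alongside endogenous tubulin, and stops short of showing that acetylation is dispensable. This pilot would give me no positive reason to build a deacetylase project around K40 controlling cilium formation.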